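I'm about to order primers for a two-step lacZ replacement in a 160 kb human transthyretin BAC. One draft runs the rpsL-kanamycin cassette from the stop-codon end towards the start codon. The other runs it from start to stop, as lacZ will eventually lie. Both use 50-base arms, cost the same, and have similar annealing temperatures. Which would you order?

Your drafts differ only in a stage that disappears, which makes them look interchangeable. But a passing stage must still replicate, and its layout can determine whether you ever get it back. Here that stage is the cassette-bearing BAC, and choosing the tidier map could leave you with nothing to exchange for lacZ.

Order the first. At transthyretin, the cassette gives stable intermediates against the gene's direction and fails to along it. The reason isn't known, and at an untested locus I'd order both.

Your forward primer should be the 50 sense-strand bases before the start codon, followed by the reverse complement of the cassette's last 24 bases. The reverse primer should be the reverse complement of the 50 bases after the stop codon, followed by the cassette's first 24, counting from its promoter end. Keep lacZ in the gene's direction.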